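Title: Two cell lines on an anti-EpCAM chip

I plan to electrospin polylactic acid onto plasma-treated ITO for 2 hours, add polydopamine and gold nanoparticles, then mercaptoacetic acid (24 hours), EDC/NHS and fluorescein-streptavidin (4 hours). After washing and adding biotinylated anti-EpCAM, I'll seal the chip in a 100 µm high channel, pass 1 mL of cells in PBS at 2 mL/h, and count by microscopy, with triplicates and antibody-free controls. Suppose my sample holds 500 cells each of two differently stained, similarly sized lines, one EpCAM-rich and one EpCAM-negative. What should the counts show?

If this chip gave a misleading count while its controls looked fine, where would I look? Antibody-free chips reveal nonspecific sticking, but they would look just as clean if flow stripped away the fibres or streptavidin. All three antibody chips could then lose capture sites and agree on a falsely low count.

So I need the force involved. At 2 mL/h in a channel 100 µm high, assuming a width of 1 to 10 mm, I get a wall shear stress of roughly 0.3 to 0.03 Pa, lasting 30 minutes. That puts far less than a piconewton on a protein held by amide and gold-thiol bonds. Polylactic acid won't degrade appreciably in that time, and polydopamine helps bind the mat together. A mat loose enough to peel under this flow would probably have lifted visibly during the 24-hour soak or the washes. I think substantial stripping is unlikely.

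Could fluorescein on the surface hide one stained line and skew the ratio? It would add diffuse green background, but a normally stained cell is a bright, compact object. The stain would have to be both green and faint for many cells to disappear, and the poor contrast would be apparent under the microscope.

I therefore expect the antibody chips to retain many more EpCAM-rich than EpCAM-negative cells. As a rough estimate, that means a few hundred of the 500 positive cells against a few to a few tens of the negative ones, with the exact yield depending on channel area and antibody density. Antibody-free chips should retain low numbers of both. Since the lines are similar in size and share the same run, that pattern would support EpCAM-specific capture.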